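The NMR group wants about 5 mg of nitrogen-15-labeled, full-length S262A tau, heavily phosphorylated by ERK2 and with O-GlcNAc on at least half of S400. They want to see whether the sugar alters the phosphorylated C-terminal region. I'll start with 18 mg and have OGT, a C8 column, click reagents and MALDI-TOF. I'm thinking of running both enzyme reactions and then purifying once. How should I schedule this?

The column belongs between the enzymes. C8 enriches OGT's incomplete product before phosphorylation, but afterward MALDI-TOF shows no enrichment, though the evidence is limited. I'll forgo the roughly 1.4-fold sugar gain from using ERK2 first.

I need three days at 31°C and pH 7.6 with 0.83 mM tau, 10 µM OGT and 10 mM UDP-GlcNAc. After heating at 75°C and spinning, I'll run 21.5–41% acetonitrile in 0.1% TFA over 25 minutes. Mass shifts of 203 Da and click labeling will identify the best fractions. The poor ones get lyophilized, desalted, reglycosylated and rerun.

Two rounds should leave around 6 mg, averaging two sugars, with S400 about 60% occupied. That leaves little margin for cleanup losses.

Then I'll treat 100 µM tau with activated ERK2 and Mg-ATP for five hours at 37°C. I expect the usual 17–19 phosphates, with S404 complete, although brain extract would modify that site less beside the sugar. I'll verify sites against unglycosylated tau, and I'm booking both OGT rounds ahead of the kinase.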